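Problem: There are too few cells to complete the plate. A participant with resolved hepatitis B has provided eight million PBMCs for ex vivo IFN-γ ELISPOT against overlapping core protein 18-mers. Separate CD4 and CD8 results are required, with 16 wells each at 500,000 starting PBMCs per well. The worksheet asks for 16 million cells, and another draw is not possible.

Solution: Treat the entire sample with anti-CD8 Dynabeads and keep both fractions, since depleting separate halves wastes half the cells. Resuspend each in 1.6 ml and plate 100 µl per well. Stimulate the CD8 cells, still on beads and without added presenting cells, at 3.3 µg/ml per peptide. Expect counts close to those of CD4-depleted PBMCs. Give the unbound CD4 fraction 0.33 µg/ml. Capturing CD4 cells on beads or giving them the higher dose may each cut counts roughly threefold. Those estimates are tentative, so check the separation and doses in known responders.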